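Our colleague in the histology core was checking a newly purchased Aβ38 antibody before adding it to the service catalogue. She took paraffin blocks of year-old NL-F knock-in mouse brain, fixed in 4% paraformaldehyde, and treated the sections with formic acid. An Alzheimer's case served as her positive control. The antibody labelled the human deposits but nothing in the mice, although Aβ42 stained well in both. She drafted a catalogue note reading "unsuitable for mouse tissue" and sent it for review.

The note should wait, because neither control shows that Aβ38 remained detectable in the mouse sections. Paraformaldehyde followed by formic acid can leave it smeared or invisible in knock-in brain. Human plaques tolerate similar treatment, and Aβ42 staining changes little, so both controls can pass while a good antibody appears to fail.

She should perfuse a few mice with PBS and immediately fix one hemisphere in paraformaldehyde and the other in Bouin's fluid for one day. Bouin's is saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid at 15:5:1. Picric acid must stay wet, since it is explosive when dry. After embedding, she should treat dewaxed 6 µm sections with 98% formic acid for four minutes, double-label Aβ38 and Aβ42, and image both halves at the same settings.

If Aβ38 appears only after Bouin's, the note should specify the fixative. Davidson's fluid is an alternative in NL-G-F mice but is untested in NL-F. The supporting evidence is qualitative, so her own paired hemispheres should decide the entry.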